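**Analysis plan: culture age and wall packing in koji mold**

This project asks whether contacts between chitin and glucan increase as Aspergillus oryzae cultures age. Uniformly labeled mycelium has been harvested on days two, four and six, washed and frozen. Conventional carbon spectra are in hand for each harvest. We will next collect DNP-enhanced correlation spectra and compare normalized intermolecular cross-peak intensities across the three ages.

These spectra arise when microwaves transfer polarization from a biradical to nearby nuclei, so weak contacts become visible only if polarization reaches the wall. Stirring intact mycelium can yield no gain, whatever its duration. We will therefore grind each 5 mg portion for 10–15 minutes in 50 µL of fresh 10 mM AMUPol in d8-glycerol/D2O/H2O (60:30:10 by volume). Before comparing ages, we will measure the microwave on/off ratio at 99–105 ppm. Our target of roughly 30 is provisional, given limited evidence. Samples with enhanced solvent but poorly enhanced walls will be reground before any missing contact is interpreted.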